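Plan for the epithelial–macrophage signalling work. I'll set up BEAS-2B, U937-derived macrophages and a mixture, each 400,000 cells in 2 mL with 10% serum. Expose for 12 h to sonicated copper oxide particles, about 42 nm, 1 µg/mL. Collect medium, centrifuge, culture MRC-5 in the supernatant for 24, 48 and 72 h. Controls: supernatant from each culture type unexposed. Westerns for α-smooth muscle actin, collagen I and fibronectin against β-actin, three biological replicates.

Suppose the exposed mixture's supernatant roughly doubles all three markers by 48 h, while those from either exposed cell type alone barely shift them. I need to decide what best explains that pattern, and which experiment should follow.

The best explanation is that exposed epithelial cells and macrophages cooperate to release soluble factors that push MRC-5 towards a myofibroblast state. The next experiment should identify and block the mediator, starting with TGF-β.

All three markers rising together fits that programme. Total cell number is matched, so the mixture's effect is not simply due to having more cells, and the unexposed mixture accounts for signalling caused by co-culture alone.

Copper could carry over, since centrifugation will not remove dissolved ions and may leave some particles. The ceiling is roughly 13 µM copper, however, and both single-culture supernatants had the same dose, serum, exposure time and spin. They barely shift the markers. Direct copper action would require the mixture to leave much more available copper than either cell type alone, which is unlikely, so carryover does not explain the pattern.

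I will measure active and total TGF-β1 in all six supernatants, including fresh medium to establish the serum contribution. I will then treat MRC-5 for 48 h with exposed or unexposed mixture supernatant, adding a TGF-β neutralising antibody or isotype control, and separately SB431542 or vehicle. Readouts will be phospho-SMAD2/3 at about 1 h and the same three markers at 48 h.

Loss of the exposure-dependent increase would show that TGF-β signalling is required. If the increase persists despite SMAD inhibition, I will profile the supernatants for other mediators.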